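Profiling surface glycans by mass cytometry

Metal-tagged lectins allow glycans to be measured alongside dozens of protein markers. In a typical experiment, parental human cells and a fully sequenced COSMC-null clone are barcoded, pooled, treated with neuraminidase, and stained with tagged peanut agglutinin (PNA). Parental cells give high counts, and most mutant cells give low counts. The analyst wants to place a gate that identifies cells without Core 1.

Base this gate on a C1GALT1 knockout of the same line, barcoded into the same tube. A gate drawn around the COSMC mutant could include Core 1-bearing cells, because COSMC2, a supposed pseudogene, apparently provides the synthase with a little chaperone activity. Using the C1GALT1 knockout as background, express binding as (mutant − background) / (parent − background). A consistent positive value probably indicates surviving Core 1. The COSMC2 explanation rests on sparse lectin evidence, so test it by checking whether cells lacking both chaperones fall to background.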